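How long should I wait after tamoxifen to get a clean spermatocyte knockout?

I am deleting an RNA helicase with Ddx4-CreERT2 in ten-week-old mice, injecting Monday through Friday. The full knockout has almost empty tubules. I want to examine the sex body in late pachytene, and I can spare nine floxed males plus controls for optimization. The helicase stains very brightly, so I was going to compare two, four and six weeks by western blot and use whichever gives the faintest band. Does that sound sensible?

All three dates could be too late. Spend those mice on the Friday of the last injection, Sunday and Tuesday, adding days 6 and 8 if more become available.

Bright staining does not imply slow turnover. Spermatocytes can clear a protein in days, and your empty tubules warn that deleted cells may die with no successors. The knockout share then peaks early and declines as unrecombined cells take over. A faint band might simply mean that the expressing cells are gone.

Stain sections for SYCP3, H1t and the helicase, and stage them with peanut agglutinin. For each mouse, calculate usable yield as late pachytene cells per tubule times their helicase-negative fraction. Pick the first day on which most are negative while numbers still resemble those in injected controls, even if TUNEL shows some death beginning.

Sunday is my guess, although timing is poorly established across genes. Go later if numbers are steady and depletion keeps rising, and check the helicase in every animal whose sex bodies you score.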